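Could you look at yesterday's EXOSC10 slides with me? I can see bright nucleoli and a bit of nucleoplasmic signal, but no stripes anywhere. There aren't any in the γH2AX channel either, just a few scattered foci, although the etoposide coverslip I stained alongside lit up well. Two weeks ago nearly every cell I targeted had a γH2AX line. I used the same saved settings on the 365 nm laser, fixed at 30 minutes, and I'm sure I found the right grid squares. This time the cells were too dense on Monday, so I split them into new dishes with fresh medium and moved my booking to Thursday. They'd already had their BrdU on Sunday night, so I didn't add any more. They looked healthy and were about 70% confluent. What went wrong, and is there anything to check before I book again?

Most likely the cells had too little BrdU left. Between Monday's split into fresh medium and Thursday they probably divided about three times, diluting the labelled DNA with each round. At 365 nm, settings chosen for sensitised cells make few breaks without it. Your etoposide coverslip shows that the γH2AX staining worked, and the scattered foci are probably ordinary background.

That means these slides tell us nothing yet about EXOSC10 recruitment. Bright nucleoli with some nucleoplasmic signal is its expected distribution, so I wouldn't change the antibody conditions.

Next time, plate the cells to reach 70% on the day and add BrdU at your previous concentration, typically 10 µM, for the final 24 hours. Use a fresh aliquot and protect the dishes from light. If the booking moves again, split as needed and add BrdU again the day before the new slot.

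The other possibility is that the laser's output or focus has drifted, since saved settings don't guarantee the same dose. Before booking, ask whether anyone has had good stripes this week and whether it has been serviced. If it's a dye laser, ask when the dye was changed. The facility can also check it quickly by etching a mirrored slide.

At the next session, stripe one grid square at your saved settings and two others at successively higher power. If the saved settings work, BrdU was the explanation. If only higher power works, or nothing does, have the output and alignment checked. Should you ever be caught without BrdU, Hoechst 33342 at about 1 to 10 µg/ml for 10 minutes also sensitises, but needs its own power titration.

Even with γH2AX lines back, those bright nucleoli can make EXOSC10 stripes hard to see. Give a parallel dish 40 nM actinomycin D for an hour before irradiation to inhibit RNA polymerase I and release EXOSC10 into the nucleoplasm. Keep the dose low, because inhibiting polymerase II impairs its recruitment. Check on an unirradiated coverslip that the drug dims the nucleoli without raising γH2AX.

Keep 30 minutes, which suits EXOSC10, but I'd also bring a dish to fix at five minutes to look for earlier recruitment. Expose for the nucleoplasm when you image it, even if the nucleoli saturate.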